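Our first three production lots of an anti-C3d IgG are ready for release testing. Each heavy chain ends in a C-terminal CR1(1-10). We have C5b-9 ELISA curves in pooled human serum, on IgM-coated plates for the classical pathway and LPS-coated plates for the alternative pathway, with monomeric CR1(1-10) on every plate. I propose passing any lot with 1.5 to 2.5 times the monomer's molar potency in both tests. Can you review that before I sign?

Split that specification before signing. Intact fusion should be around 6 to 12 times as potent as monomer on your LPS plates, probably through two-point binding to clustered C3b, yet only about twice as potent on IgM. Divide monomer IC50 by fusion IC50, in moles of intact protein at equal serum dilution. Provisionally accept 4 to 15 for the alternative pathway and 1 to 3 for the classical, then refine these judgment-based limits with verified lots. A lot scoring 2 in both would pass your draft, but it needs checking for clipping.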